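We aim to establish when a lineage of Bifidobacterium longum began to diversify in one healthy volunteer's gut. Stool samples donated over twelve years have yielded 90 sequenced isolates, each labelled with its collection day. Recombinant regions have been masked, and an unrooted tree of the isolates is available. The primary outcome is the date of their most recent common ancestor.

These data arise as dividing cells acquire substitutions and hand them to their descendants. One early change therefore appears in many isolates, and their distances from the ancestor are correlated. Rooting by root-to-tip regression overlooks this and can put the ancestor on the wrong branch, distorting durations even when the clock is constant. We will use regression for exploration only.

The primary analysis will infer root position and node dates jointly in BactDating, with branch lengths expressed as substitutions, `model="poisson"` and `updateRoot=TRUE`. Because support for this choice comes from a narrow range of simulated conditions, we will also run treedater with root search enabled and compare placements.

Fit will be assessed in DiagnoDating. Observed and simulated branch lengths will be compared on their mean, variance, maximum and internal share, with false discovery rate correction. Residuals from posterior trees will be tested for standard normality, and the median Anderson-Darling p-value reported. Values below 0.05 will prompt a review of outlying branches, remaining recombination, rate variation, population structure and temporal signal.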